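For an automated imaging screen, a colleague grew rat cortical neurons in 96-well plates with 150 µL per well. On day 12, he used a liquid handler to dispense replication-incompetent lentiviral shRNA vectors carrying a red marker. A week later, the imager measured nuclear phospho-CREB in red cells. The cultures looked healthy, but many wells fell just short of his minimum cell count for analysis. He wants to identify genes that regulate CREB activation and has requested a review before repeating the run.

The step to change is delivery. He treated the unmarked neurons as unavoidable, yet some were probably just inaccessible. By day 12, a hyaluronan-rich matrix surrounds the cells and can have openings too small for lentivirus. Repeating the run unchanged would meet the same obstacle, while Polybrene would introduce toxicity. I recommend dispensing hyaluronidase with the vectors. He should expect a moderate gain, which suits wells that narrowly fail.

He should first pilot final concentrations of 0, 10 and 30 U/mL. Neither enzyme dose is expected to raise death detectably, and 30 U/mL usually reaches the most neurons. Higher doses are unsafe, with harm possible at 100 U/mL and widespread killing at 300 U/mL. The pilot matters because support is limited to a little work on cultures aged 5–12 days, and the advantage fades with maturity.

For 30 U/mL, he should fill the reservoir with warm complete medium containing 90 U/mL bovine testicular hyaluronidase, dissolved that day. The mass in milligrams is 90 times the volume in millilitres, divided by the lot's U/mg. The handler should leave 95 µL of conditioned medium, deliver 50 µL of enzyme and finish with 5 µL of vector. Gentle rocking completes the addition, with no advance incubation or wash cycle. The mixture must remain for two full days or longer before twice-weekly 50 µL medium exchanges restart.

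Seven days after dosing, the imager should report the percentage of NeuN-positive cells that are red, which excludes glia. Death should be read with propidium iodide and Hoechst at three and seven days, in parallel wells whose vector lacks the overlapping red marker.

Finally, hyaluronan shapes synaptic signalling and neurite growth, and fine structure cannot be assumed to survive unchanged. If enzyme alone shifts phospho-CREB or morphology, he should use less or none. The chosen treatment must apply to every screening well, and targets that depend on intact perineuronal nets need another approach.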